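Reading hastily, I'd call bacteria resistant if an antibiotic barely moved their average spectrum. But near the inhibitory dose, susceptible cells can shift in opposite directions, leaving the mean almost still although many of them respond.

I'd also misread the shallow dip in DNA packaging at the ends of catalogued unstable yeast transcripts. It looks like a class trait but comes mostly from a possibly misfiled minority. Neither average describes its constituents.

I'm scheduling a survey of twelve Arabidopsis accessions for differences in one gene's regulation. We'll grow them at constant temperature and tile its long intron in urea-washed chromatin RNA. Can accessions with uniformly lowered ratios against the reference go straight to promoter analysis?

My uniform ratio could be another misleading blend. Excised lariats may remain on chromatin, misfiled as nascent RNA. If slowly degraded, their 3'-heavy signal opposes the 5'-heavy nascent signal, much as the bacteria oppose each other. I could send fast splicers off for promoter work. This rests on modelling at one plant gene and is unlikely in typical long mammalian introns.

I'll schedule total RNA tiling from the same harvests before assigning anything. The reference's calibrated profile comes first: a 5'-to-3' decline means lariat removal outstrips elongation, so a total RNA ratio rising toward the 3' end suggests slower splicing, whereas a climbing reference suggests faster. Promoter work waits for a joint fit of both profiles with a lariat term and retained fraction.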